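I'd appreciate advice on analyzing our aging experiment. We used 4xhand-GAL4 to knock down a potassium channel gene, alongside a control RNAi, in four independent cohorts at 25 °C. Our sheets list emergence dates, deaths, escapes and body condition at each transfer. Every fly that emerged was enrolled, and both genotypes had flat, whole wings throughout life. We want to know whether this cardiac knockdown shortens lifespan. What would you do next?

Analyze the flies you have. This driver can mislead when knockdown blisters or tears the wings, as happens with Stim or Orai, and then all groups need their wings removed at eclosion. Your unselected flies kept normal wings, so there is no reason to repeat the work with clipping.

Count age from emergence, censor escapes, and build Kaplan–Meier curves. Report each cohort's control median minus its knockdown median, with a cohort-stratified log-rank test. As with any driver, support the cardiac interpretation by measuring heart function.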